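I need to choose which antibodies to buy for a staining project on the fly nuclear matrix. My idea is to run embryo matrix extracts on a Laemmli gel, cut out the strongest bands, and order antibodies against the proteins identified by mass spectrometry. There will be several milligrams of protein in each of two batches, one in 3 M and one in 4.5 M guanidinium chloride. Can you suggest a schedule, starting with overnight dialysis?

Your shopping list depends only on identities, and you have milligrams of protein, so you can omit dialysis. Abundant fly matrix extracts at about 3 M guanidinium give reproducible in-gel proteomics without cleanup, even though the salt precipitates dodecyl sulfate in the wells.

First add 50 μl of water per 100 μl of the 4.5 M batch, because unequal salt can distort lanes. Account for that dilution when matching loads. Combine 100 μl of each sample with 25 μl of 5× Laemmli buffer, boil, and load into large wells. Run at 80 V until the aggregate appears and the dye is inside the stacking gel. Turn off the power, flush the wells, renew the buffer in the gel compartment, and complete the run. Stain and excise your bands.

The amount of protein lost with the aggregate is uncertain, so don't reject a candidate just because it goes undetected, or rank abundance without checking recovery. Load directly, and choose your antibodies from the proteins identified in both batches.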